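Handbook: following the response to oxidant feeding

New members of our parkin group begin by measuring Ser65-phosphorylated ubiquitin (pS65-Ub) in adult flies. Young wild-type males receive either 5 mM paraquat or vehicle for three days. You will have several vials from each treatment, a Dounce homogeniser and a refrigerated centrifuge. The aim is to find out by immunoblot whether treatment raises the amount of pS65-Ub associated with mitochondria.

Most people would start with a crude mitochondrial pellet, and that is the right choice here. Enrichment misleads in untreated parkin-null flies, whose pS65-Ub builds up on chronically damaged, swollen mitochondria that probably fractionate abnormally. Those animals call for whole-fly detergent lysate. Yours are wild types given paraquat, and their induced signal is recovered in ordinary fractions.

1. Homogenise age-matched groups in cold, detergent-free isolation buffer with protease and phosphatase inhibitors. This keeps the organelles intact and protects the modification.
2. Clear at 800–1,000 × g and keep the supernatant, so that cuticle, nuclei and unbroken tissue are left behind.
3. Spin at 10,000 × g and retain the pellet, which concentrates the mitochondria you want to examine.
4. Blot equal amounts of pellet protein and normalise to a total-protein stain, so that loading differences are not read as a treatment effect.
5. Include an aliquot digested with the deubiquitinase USP2, because the antibody also gives nonspecific bands. Compare the USP2-sensitive signal between paraquat and vehicle.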